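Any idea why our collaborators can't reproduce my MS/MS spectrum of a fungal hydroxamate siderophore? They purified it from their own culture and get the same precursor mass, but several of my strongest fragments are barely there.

Most likely you are fragmenting it under different conditions. In order, I'd consider these causes:

1. The collision energy or activation type differs. Settings don't transfer directly between instruments, and ion trap CID favors simple neutral losses and cuts off low masses, while HCD and Q-TOF cells give more small fragments. Have them step through roughly 15 to 60 eV, or normalized energies of 20 to 50, and compare at similar precursor survival.
2. One spectrum contains a co-isolated compound, possibly yours. Check that your disputed fragments follow the precursor's LC profile, then repeat with an isolation width near 1.
3. Their culture made an isomer. Ferrirubin and ferrirhodin, for example, share a formula, and strain and medium affect what is produced. If yours is likewise a ferrichrome with anhydromevalonyl groups, compare the protonated iron-free forms, since the iron complexes fragment alike. The trans form tends to expel an internal hydroxyornithine (130.074, distinct from acyl plus water at 130.063), while cis gives a sparser spectrum of mainly acyl losses (112.052 each). Treat that assignment as provisional. If the precursors match only nominally, compare accurate mass, charge and the iron-54 isotope peak too, to confirm the same formula and iron state.

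Swap raw files and settings first. If their precursor survives much better than yours, or all the weak fragments are at low mass, the instrument is probably responsible.

The decisive test is to have them run your material beside theirs. If yours also loses those fragments, the difference lies in the method. If it keeps them, the samples differ, so co-inject on a shallow gradient and turn to NMR if that is inconclusive.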